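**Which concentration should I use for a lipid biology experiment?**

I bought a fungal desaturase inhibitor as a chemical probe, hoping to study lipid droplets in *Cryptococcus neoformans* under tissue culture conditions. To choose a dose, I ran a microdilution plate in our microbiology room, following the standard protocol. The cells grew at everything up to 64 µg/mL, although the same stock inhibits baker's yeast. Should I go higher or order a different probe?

Repeat the titration in air and 5% CO2 side by side before doing either. Your standard plate grew in air, whereas tissue culture normally supplies over a hundred times more CO2. That gas reshapes cryptococcal membranes, and a desaturation inhibitor that seems useless without it may stop growth with it. Raising the dose could therefore badly overshoot.

Prepare two sets of doubling dilutions in RPMI 1640 with 165 mM MOPS at pH 7, leaving out serum and Tween 80. Add cells from one suspension to 1,000 per mL in 200 µL, and use breathable film. Set both incubators to 35°C. After 72 hours, check the pH and untreated growth in each, then note the lowest concentration that leaves a clear well. Divide the air concentration by the CO2 concentration, and take a consistent result of four or above seriously.

Use the CO2 endpoint to start choosing doses, then confirm it in your imaging conditions, since fatty acids in serum may weaken the effect. The evidence covers very few compounds, so replace your probe if it fails in both atmospheres.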